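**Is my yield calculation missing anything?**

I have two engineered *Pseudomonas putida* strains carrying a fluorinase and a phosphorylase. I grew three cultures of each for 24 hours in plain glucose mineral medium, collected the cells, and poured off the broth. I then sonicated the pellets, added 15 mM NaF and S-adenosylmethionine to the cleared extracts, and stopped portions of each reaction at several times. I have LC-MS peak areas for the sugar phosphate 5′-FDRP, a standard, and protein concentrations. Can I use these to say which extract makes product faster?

**Best answer**

Yes, the ordinary specific activity calculation will do.

Discarded broth matters when living cells have spent a day or two making 5′-FDRP from fluoride. In that setting, most of the product can end up outside *P. putida* despite its charge. Fluoride can damage membranes while growth looks normal, although export may also play a part.

Your fluoride went in after the cells were broken. The growing cultures had none to make product from, and the reactions have no intact cells to divide it between compartments. Each stopped portion represents the whole reaction, so proceed as usual.

1. Prepare a calibration curve in extract stopped the same way as your samples, and check that it brackets their peak areas.
2. Spike a known amount of standard into a stopped blank before cleanup. Recovery is the amount found divided by the amount added.
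3. Convert peak areas to concentrations, correct for dilution, and divide by recovery. Use a reaction without fluoride to check for background signal.
4. Plot concentration against time, and fit the early linear region. Two enzymes working in sequence may show a short lag, which you should leave out of the fit.
5. Calculate specific activity as slope × reaction volume ÷ protein mass in the reaction. A slope in µM per minute, a volume in mL, and protein in mg give nmol per minute per mg.
6. Confirm that halving the extract roughly halves the rate, then compare the strains using the mean and spread of their three independent cultures.

Report the result as activity in cell extracts under your assay conditions. You have no reason to regrow the cultures to collect their broth or stain their membranes.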